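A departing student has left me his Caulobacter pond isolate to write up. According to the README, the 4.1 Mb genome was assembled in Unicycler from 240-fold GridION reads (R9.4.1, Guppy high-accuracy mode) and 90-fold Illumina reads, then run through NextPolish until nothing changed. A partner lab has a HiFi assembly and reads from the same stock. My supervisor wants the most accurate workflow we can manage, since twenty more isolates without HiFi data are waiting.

The telling detail is that deep R9.4.1 reads went into the assembly but never got a medaka pass. NextPolish falling silent means only that it has fixed what short reads can see. Several dozen errors may remain, probably concentrated in repeats, and putting medaka first could cut that to single figures.

First, I go back to the Unicycler output and apply medaka once, with the model for that Guppy version and mode. Four Racon rounds beforehand are optional and barely matter. None should follow it.

Second, I hold my nerve. At this stage a comparison with the reference could show thousands of errors where there had been tens. Most will be miscounted homopolymers, which are easy work for Illumina data, so they are no reason to abandon the route.

Third, I run four short-read rounds of NextPolish. POLCA is a reasonable substitute, whereas Pilon or ntEdit could leave me worse off than if I had skipped medaka.

Fourth, I score my finished assembly and his against the HiFi reference. I mask reference regions with depth below 40, mapping quality below 40, or a second allele at least 40% as abundant as the first. After aligning with MUMmer, I count substitutions and indels separately and scale each:

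Estimated errors = counted errors × assembly length ÷ aligned length.

A gap of just a few errors is a tie, since the reference is imperfect too. Support for this order is thin across species and newer software versions, so this score will decide what we adopt.

Finally, before processing the other twenty, I check each one's Illumina coverage. Where it is shallow or uneven, medaka's indels may persist and cancel the gain.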